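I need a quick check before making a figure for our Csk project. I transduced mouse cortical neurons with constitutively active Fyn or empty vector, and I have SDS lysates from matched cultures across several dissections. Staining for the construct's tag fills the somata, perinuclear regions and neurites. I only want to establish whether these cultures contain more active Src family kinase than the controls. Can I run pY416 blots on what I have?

Blotting whole lysates is the standard route, and its weakness is that it averages over compartments. That matters after Csk knockdown, when activation near the plasma membrane can be obscured by unchanged kinase elsewhere and calls for a surface-biotin pull-down. Your Fyn is active without any release from Csk, and your staining places it throughout the neuron. The average is therefore the right measurement, and your lysates will do.

Run a dilution series first, because the active Fyn lanes may saturate. Load each matched pair on one membrane, stain for total protein, and probe for pY416 and Fyn. Divide pY416 by total protein, since you are asking how much active kinase the cultures contain, and show the Fyn blot to document expression. Then divide each active Fyn value by its vector control and test the log ratios against zero, counting each dissection once.

Label the axis as Src family pY416, because the antibody also detects endogenous relatives. There is no need to prepare surface fractions, whose signal would probably just rise along with the input.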